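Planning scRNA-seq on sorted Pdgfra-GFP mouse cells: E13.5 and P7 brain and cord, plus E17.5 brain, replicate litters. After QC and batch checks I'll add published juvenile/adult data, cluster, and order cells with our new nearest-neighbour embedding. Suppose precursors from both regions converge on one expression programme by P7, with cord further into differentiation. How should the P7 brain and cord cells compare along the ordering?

An expression-based ordering places cells by state, so two regions sharing a programme should occupy the same path, with any difference in maturity appearing as a shift along it. Cord myelination is under way around birth, whereas much of the forebrain starts in the second postnatal week. The cord's lead is therefore roughly several days to a week, compared with roughly one to three days for a committed precursor to become a newly formed oligodendrocyte. That is ample time to build up a visibly more advanced population.

The sort could conceal this lead, because Pdgfra switches off as differentiation begins. GFP would have to disappear within hours for the advancing cells to be lost wholesale. Ordinary GFP has a half-life of roughly a day, and the histone-fused form in the usual Pdgfra reporter lasts considerably longer in cells that have stopped dividing. Fluorescence should thus outlast the early transition. A tight gate on the brightest cells could trim the most advanced ones, but is unlikely to erase the difference.

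The new embedding could also impose an order through the way it links neighbours, especially across sparse stages or between datasets. However, the P7 samples are of the same age, and differentiation changes hundreds of genes, some by tenfold or more. An artefact would have to override that strong signal to reverse their positions. Falling Pdgfra and Cspg4, followed by rising Bmp4 and Enpp6 and then myelin genes, provide a check independent of the algorithm. Links back to E13.5 are less secure, but this comparison does not depend on them.

The P7 brain and cord precursors should therefore intermingle on the same stretch of the ordering, near the juvenile and adult precursors, without separate regional branches. Brain cells should concentrate there, while the cord distribution should extend further, with a larger share of committed precursors and newly formed oligodendrocytes. Pdgfra-positive vascular and leptomeningeal cells should cluster separately and be left off that path.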